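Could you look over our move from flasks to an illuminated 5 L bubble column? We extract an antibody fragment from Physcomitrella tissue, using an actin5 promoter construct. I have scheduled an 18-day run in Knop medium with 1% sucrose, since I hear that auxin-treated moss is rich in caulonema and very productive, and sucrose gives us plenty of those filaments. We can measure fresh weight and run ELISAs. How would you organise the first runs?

The usual approach is to encourage caulonema and assay early, but both signs can mislead. Auxin can boost product, whereas 1% sucrose can induce caulonema, look harmless for a week and then leave almost none. Glucose can also slash product without improving growth.

Run the column sugar-free. Compare three untreated runs with three given 10 µM 1-naphthaleneacetic acid on day 3. Sample throughout, and harvest when product per gram times fresh weight peaks, possibly around days 7–9. The sugar evidence is limited to one line in flasks, so checking it requires full-length, sugar-free controls.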